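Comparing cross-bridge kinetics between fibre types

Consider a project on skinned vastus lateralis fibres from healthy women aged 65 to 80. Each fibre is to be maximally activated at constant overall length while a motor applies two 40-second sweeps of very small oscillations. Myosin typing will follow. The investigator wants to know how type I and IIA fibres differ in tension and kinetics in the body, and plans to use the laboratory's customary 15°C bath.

The telling detail is that each recording needs only about 80 seconds of essentially isometric contraction. With fixed ends, a cool first activation and tiny length changes, human type I and IIA fibres sustain maximal activation at 37°C for roughly three minutes. About 95% yield usable data. Staying at 15°C would therefore leave temperature-sensitive kinetics to be extrapolated when they could be measured.

Apply glutaraldehyde at two points 1–2 mm apart and attach the clips there. Adjust sarcomere length to 2.65 µm. At 15°C, pre-activate for 30 seconds, activate at pCa 4.5, relax and restore the length. Raise the bath to 37°C over 1–2 minutes, zero the force again, and repeat the pre-activation and activation. Read plateau tension, then sweep from 3 to 200 Hz at 0.05% of fibre length. Reject fibres with poor curve fits or a tension loss above 10%.

Which feature protects the fibres is unsettled, so the procedure is adopted whole. For this project, record both sweeps at 37°C and dissect a few spare fibres to cover losses of either type.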